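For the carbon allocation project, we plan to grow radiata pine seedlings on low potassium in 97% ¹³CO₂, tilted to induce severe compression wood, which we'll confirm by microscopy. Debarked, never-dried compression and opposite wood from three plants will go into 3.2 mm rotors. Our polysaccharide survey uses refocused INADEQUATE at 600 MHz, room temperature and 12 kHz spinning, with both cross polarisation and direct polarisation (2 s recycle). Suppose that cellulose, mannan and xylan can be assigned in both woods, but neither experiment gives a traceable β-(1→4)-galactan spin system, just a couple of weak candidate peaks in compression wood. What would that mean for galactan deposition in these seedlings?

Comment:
We would normally expect β-(1→4)-galactan to make up several percent or more of severe pine compression wood, so its disappearance would need a good explanation. Low potassium could slow growth and alter carbon supply, but if microscopy confirms severe compression wood, the seedlings have carried out a wall programme closely tied to galactan deposition. Uncoupling the two is conceivable, although without potassium-replete plants we couldn't attribute it to nutrition. Little galactan in opposite wood is what we'd expect anyway.

Could labelling be responsible? INADEQUATE needs adjacent carbon-13 atoms, so wood made before enrichment would be nearly silent. But we are growing the plants in 97% label, and tracing mannan and xylan shows that matrix sugars received it. We have no good reason to think galactose alone was left out.

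What about the reach of the two experiments? It is tempting to think that cross polarisation catches everything rigid and direct polarisation catches the rest. Yet a two-second recycle favours rapidly relaxing carbons, while cross polarisation needs dipolar couplings and magnetisation that lasts through the contact time. Both then require coherence to survive the same echo delays. Motion at rates near our spinning or decoupling frequencies can shorten that lifetime drastically. Hydrated galactan, partly restrained in the heavily lignified outer S2 layer at room temperature, could plausibly fade from both spectra. Good mannan and xylan signals don't exclude this, because those polymers can be held still on cellulose. Broad lines and overlap would further obscure the connections, leaving just the sort of stray peaks described.

We would therefore read the result as galactan unresolved under these NMR conditions, with deposition still unmeasured. We think it more likely present than missing, though we are less sure that motion is the explanation. Before drawing any carbon allocation conclusion, we would hydrolyse both woods from the same three plants and quantify galactose. Strong enrichment in compression wood would point to a spectroscopic blind spot, whereas low galactose would support reduced deposition.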